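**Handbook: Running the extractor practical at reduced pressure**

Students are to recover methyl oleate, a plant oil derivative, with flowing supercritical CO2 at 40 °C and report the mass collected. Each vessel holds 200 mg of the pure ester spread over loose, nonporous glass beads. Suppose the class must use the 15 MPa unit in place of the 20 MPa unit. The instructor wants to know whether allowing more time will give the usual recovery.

1. **Allow a longer run.** Time is an unreliable substitute for solvent strength when a compound must escape from plant tissue. There, weaker conditions can lower the yield plateau, and because results vary between labs, one checks the weaker condition's own cumulative curve. These vessels hold a pure liquid on solid glass, with no matrix to retain it and no particle interior for it to diffuse out of.

2. **Load the beads as usual, and set 15 MPa and 40 °C.** Methyl oleate dissolves readily in CO2 under these conditions. The lower pressure reduces how much each gram of CO2 can carry, but the entire charge remains available to it.

3. **Keep the normal flow and collection arrangement.** Fresh CO2 continues to remove the exposed liquid until it is gone, so passing more CO2 makes up for the lower carrying capacity.

4. **Finish at the ordinary endpoint.** The recoverable amount is unchanged, so the calculation needs no correction. Run until the ester has been collected, weigh it, and report its mass as a percentage of the 200 mg loaded.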